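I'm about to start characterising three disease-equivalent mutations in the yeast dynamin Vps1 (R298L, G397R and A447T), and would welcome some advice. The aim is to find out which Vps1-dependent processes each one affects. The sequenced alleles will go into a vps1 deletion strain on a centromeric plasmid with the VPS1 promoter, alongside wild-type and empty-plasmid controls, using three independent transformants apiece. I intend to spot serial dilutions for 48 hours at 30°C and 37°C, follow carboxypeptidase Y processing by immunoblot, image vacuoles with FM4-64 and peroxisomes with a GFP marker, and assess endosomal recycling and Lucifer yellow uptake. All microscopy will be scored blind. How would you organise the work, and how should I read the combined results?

My first thought is that these assays cover distinct Vps1 jobs, so the informative result will be each allele's pattern across them. What could distort that pattern?

I wonder about protein abundance. A substitution could destabilise Vps1, and processes needing more protein would fail first, mimicking a selective defect. The native promoter and centromeric plasmid keep expression reasonably comparable, and independent transformants cover copy-number variation, but neither controls stability. Still, I'd expect it to take a substantial loss, roughly severalfold, to produce a strong phenotype, and nothing here suggests one. Even then, the mutation would really affect that process, and only my explanation would change. I'd simply probe the carboxypeptidase Y (CPY) lysates for Vps1 too.

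Could some readouts miss a defect? Dnm1 also divides peroxisomes, but Vps1 loss alone normally gives a clear reduction in number in glucose-grown cells, so that should be fine. Lucifer yellow is less decisive, because its accumulation depends on downstream trafficking and vacuole morphology as well as internalisation. I'd score it only if wild type and empty plasmid separate clearly.

So I'd go ahead as planned, starting with growth and the blots, then imaging and trafficking in log-phase cells at 30°C under plasmid selection. Empty plasmid should give poor growth at 37°C, impaired CPY maturation with precursor secretion, abnormal vacuoles, fewer and larger peroxisomes, and faulty recycling. I'd place each allele between the two controls in every assay. Rescue throughout means no detectable defect, and failure throughout means general loss of function. A mixed pattern identifies the affected processes, with the strongest case for separate functions coming from two alleles with opposite patterns. Anything worse than empty plasmid suggests interference, which I'd test in a wild-type background. Only if a variant proved scarce would I match its level to wild type before proposing a mechanism.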